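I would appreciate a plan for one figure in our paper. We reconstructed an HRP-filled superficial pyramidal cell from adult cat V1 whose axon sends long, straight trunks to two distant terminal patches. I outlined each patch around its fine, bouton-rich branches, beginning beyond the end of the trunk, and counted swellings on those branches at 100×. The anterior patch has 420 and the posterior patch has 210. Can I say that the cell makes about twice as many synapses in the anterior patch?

A quick conversion of swellings to synapses would overstate the output of the straight trunks by about 1.8-fold, had you counted them. Only around half of trunk swellings are synaptic, and the others contain mitochondria without vesicles. Counts from those stretches need a factor of about 0.55, varied from 0.4 to 0.7. Your outlines begin beyond the trunks, however, and within patches almost every bouton makes a synapse. Your twofold reading is sound.

Here is how I would prepare the figure.

1. Show both outlines on the reconstruction. Draw the trunks in a different shade, and explain in the legend that the counts cover the terminal branches.

2. State the smallest swelling you accepted and the range of sizes you saw. Use the same criterion for both patches.

3. Estimate synapses as the swelling count multiplied by the synaptic fraction, which is about 1 here. That gives about 420 anterior synapses and 210 posterior synapses, for a ratio of 2.

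4. Present these as estimates with the ordinary uncertainties of tracing, such as faint branches and joins between sections. The range for trunk swellings has no place in your error bars.

5. If electron microscopy is available, select boutons of all sizes from both patches and follow each completely through serial sections. Divide the number with vesicles and a postsynaptic density by the total you examined. This is a useful check because the evidence for the usual conversion comes from few cells, but your preparation is the kind it applies to, so you can proceed without it.

6. Word the conclusion in terms of synapse numbers, since these counts do not measure physiological strength. You could write, "This cell made an estimated twice as many synapses in its anterior patch as in its posterior patch."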